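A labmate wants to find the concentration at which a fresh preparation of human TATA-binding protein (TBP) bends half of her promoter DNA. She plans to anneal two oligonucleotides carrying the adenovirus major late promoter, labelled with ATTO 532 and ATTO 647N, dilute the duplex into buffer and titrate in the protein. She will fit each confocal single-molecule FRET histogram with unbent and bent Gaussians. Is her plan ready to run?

The protein, promoter and dyes are all familiar from force-clamp work, where a two-peak fit can fall short. When this promoter is mounted on DNA origami and TBP is added, additional counts appear at efficiencies near 0.4–0.5. In that setting, one checks a free duplex with protein and, if the counts are absent there and stable across clamp conditions, can absorb them in a Gaussian of fixed area.

Her DNA, however, is just two annealed strands. The additional counts depend on the origami construct, however they arise, and her sample is the very one that serves as the control for them. Borrowing a fixed middle area from clamp data would take molecules away from her real populations and could shift the midpoint of the titration.

She should locate the unbent peak using the sample without TBP, fit the remaining histograms with her two Gaussians, and divide the bent area by the total at each concentration. The concentration she wants is where that curve crosses one half. The plan is approved as written.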